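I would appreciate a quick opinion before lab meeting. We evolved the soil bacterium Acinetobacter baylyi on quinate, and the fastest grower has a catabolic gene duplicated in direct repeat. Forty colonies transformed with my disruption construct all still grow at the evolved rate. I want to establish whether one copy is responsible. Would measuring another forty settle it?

More growth curves may just retest the same mutant. Even identical repeats can yield almost exclusively one knockout, leaving the causal copy untouched. Type your existing colonies first. Combine a primer beyond the cassette site with an outside-flank primer for the first repeat or a junction primer for the second, and make sure the duplication is still there. If both classes exist, compare them. If only one does, investigate the other copy through promoterless, native-promoter and junction-plus-promoter reporters. These can point to it, but cannot show that fast growth requires it.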